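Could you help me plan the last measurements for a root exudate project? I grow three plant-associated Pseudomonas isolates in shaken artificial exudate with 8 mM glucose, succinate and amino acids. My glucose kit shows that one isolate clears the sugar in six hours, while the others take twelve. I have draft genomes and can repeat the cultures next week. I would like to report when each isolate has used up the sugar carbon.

Your curves can arise in two ways: cells take up glucose, or they oxidize it to gluconate that remains in the medium. The kit records both as loss. An isolate can therefore clear glucose while growing on succinate and amino acids, leaving most of the sugar carbon for later. Test all three isolates, since a missing glucose dehydrogenase annotation does not exclude conversion.

1. Repeat the cultures in replicate. Save uninoculated medium and filtered supernatants through stationary phase, sampling closely around six and twelve hours. A final sample alone could miss the gluconate peak.
2. Measure glucose, gluconate and 2-ketogluconate in each sample, for example by proton NMR with an internal standard.
3. Add the three concentrations in mM. Six times the drop in that total gives sugar carbon consumed in mmol/L.
4. Plot the compounds and their total against growth, and report exhaustion when the total approaches zero.

I cannot predict how much your isolates convert. If oxidation products stay negligible throughout growth, your original times stand.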